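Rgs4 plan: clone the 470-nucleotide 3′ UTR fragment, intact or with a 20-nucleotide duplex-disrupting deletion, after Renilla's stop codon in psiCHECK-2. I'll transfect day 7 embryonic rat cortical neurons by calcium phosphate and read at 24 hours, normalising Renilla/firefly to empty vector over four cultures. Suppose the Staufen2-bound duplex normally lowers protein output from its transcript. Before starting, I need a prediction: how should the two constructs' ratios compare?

In psiCHECK-2, Renilla and firefly are made from separate transcripts on the same plasmid. The inserted UTR governs the stability and translation of the Renilla message, while firefly corrects for transfection efficiency and cell number. Because the insert follows the stop codon, both constructs make exactly the same Renilla enzyme. The neurons supply endogenous Staufen2, which can bind the intact duplex but should bind the disrupted version less well.

Could the hairpin interfere with luciferase itself during translation and mimic regulation? It would have to obstruct the ribosome or alter the enzyme in some way peculiar to Renilla. Ribosomes terminate before reaching the duplex, and it adds nothing to the protein, so there is no likely route for that. An effect on message stability or translation exerted from the 3′ UTR is the very regulation I want to measure.

The intact construct should therefore give the lower Renilla/firefly ratio, and the deletion should raise it by relieving repression. With empty vector set to one, I expect the intact fragment to fall below one and the deletion to move back towards it. Recovery needn't be complete, since the remaining 450 nucleotides may carry other regulatory elements, and the size of the difference can't be predicted from the premise. I'll compare deletion with intact within each of the four cultures, expecting a deletion-to-intact ratio above one.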